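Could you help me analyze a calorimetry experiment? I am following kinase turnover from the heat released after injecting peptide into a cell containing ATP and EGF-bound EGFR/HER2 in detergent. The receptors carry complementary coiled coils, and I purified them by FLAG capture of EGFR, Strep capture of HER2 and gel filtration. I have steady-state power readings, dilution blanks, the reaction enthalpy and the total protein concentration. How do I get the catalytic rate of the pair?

Your power reading arises from every active enzyme in the cell, including any EGFR homodimers. EGF strongly favors these, and they can make up around half the dimers despite coiled coils and all three columns. That figure rests on little evidence, so measure yours.

1. Determine the EGFR:HER2 molar ratio, R, in the loaded sample by quantitative mass spectrometry. If it holds only the two dimers, the heterodimer fraction is f = 2/(R + 1). This step matters most, since at f = 0.5 the true rate could range from zero to double the apparent one.

2. Divide blank-corrected power by the molar enthalpy and total moles of dimer to get k_obs.

3. Repeat with EGFR homodimers under the same conditions to get k_AA. Assuming independence, calculate k_AB = [k_obs − (1 − f) × k_AA]/f, including the uncertainty in f.

4. Compare with complexes in which a flexible linker replaces EGFR's dimerization arm, precursor residues 266–281. This disrupts self-pairing but retains HER2 association and phosphorylation. Recheck R, as the variant is unproven in purified assays.

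Report the result as applying to tethered receptors in detergent.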